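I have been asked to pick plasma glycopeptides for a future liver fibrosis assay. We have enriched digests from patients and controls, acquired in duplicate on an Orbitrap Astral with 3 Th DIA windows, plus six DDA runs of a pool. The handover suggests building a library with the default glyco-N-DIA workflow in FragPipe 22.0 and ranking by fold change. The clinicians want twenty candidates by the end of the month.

My ranking can only contain what reaches the library, and this workflow exports only glycans with UniMod identifiers. I could lose nearly half my identifications before comparing any patients. Extra pool runs or a longer glycan list would meet the same filter.

For discovery, I will search the DIA files directly in Byonic, which derives precursor mass and charge from MS1. I will allow two precursors per scan, use 10 ppm precursor and 20 ppm fragment tolerances, filter each run to 1% FDR and require detection in both duplicates. DIA-Umpire would probably reach only a quarter of that depth.

Fold changes still need the library, since MS1 quantification of direct hits is untested. I will divide unique peptide-glycan pairs exported by pairs identified, overall and per composition, and look up vanished compositions in the builder's UniMod table. Extending that table is unproven, so restored glycans must appear in the quantitative output before I trust it. Otherwise, I will label the ranking as partial. Each finalist also needs its Y ions and monoisotopic peak inspected, because peptide-level FDR does not validate glycans.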